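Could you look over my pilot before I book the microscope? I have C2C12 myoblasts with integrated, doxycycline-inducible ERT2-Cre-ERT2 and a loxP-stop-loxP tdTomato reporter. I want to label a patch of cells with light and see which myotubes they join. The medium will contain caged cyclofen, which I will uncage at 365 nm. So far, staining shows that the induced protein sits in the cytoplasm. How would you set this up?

Go ahead with the cells you have. Anchoring Cre at both ends is a concern when light must sever a PhoCl on each side. Such fusions can change colour yet fail to recombine in stable, inducible lines, and are better rebuilt as full-length Cre-PhoCl-ERT2-ERT2. Your light acts on caged cyclofen. The freed ligand activates the whole fusion by binding ERT2, so no protein cleavage is required and a standard pilot will do.

1. Induce with doxycycline and add free 4-hydroxytamoxifen to one well as a positive control for the enzyme and reporter.
2. Load the other wells with the caged compound, shielding them from stray light.
3. Rinse, then immediately try a range of exposures, watching for cell damage.
4. Include untreated wells, induced wells with compound but no light, and induced wells with light but no compound.
5. Score tdTomato after several days, before differentiation lets cells fuse and share the label.

Use the gentlest exposure that marks enough cells. Check just outside the patch too, because uncaged ligand can diffuse.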